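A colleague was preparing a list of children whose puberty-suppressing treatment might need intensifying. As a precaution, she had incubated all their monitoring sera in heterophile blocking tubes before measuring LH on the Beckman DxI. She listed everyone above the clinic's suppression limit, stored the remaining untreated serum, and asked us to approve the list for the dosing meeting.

This list cannot yet support dose changes. Blocking tubes can falsely increase DxI LH, sparing most samples while pushing a considerable minority up 2- to 40-fold. A well-suppressed child could thus appear to be failing therapy.

Rerun the stored serum untreated, and measure both preparations on a Roche Cobas. Discard elevations found only in treated DxI aliquots, investigate untreated values that disagree markedly, and rebuild the list from untreated results and clinical findings. The artifact's frequency is poorly established, so include several interference-free controls to check your tubes.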